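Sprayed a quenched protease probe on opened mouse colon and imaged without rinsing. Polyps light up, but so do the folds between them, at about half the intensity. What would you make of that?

My first bet is probe pooling in the folds. Quenching is never complete, so a deeper layer of intact probe can look bright, and dye cleaved on the polyps can drain there too. Folded tissue also puts more mucosa under each pixel. Twofold contrast without rinsing is an encouraging start.

The quickest test is to image, rinse gently two or three times with PBS, and reimage at identical settings. If the folds fade and the polyps hold, it was surface liquid. Next time, pin the colon flat on black wax or silicone, spray the smallest volume that covers it, and wick off the excess. Some cleaved probes wash away too, so if the polyps also fade, rely on flattening and a lower dose.

If the folds stay bright or brighten steadily, consider real cleavage by proteases in mucus, luminal contents or normal mucosa. Flush the colon well before spraying, then image every minute or two for 20 to 30 minutes. Intact pooled probe is visible at once, whereas activation builds. Pretreating a neighboring segment with a matching inhibitor, such as E-64 for cysteine cathepsins, will show whether your enzyme class is responsible. In a DSS model, inflamed mucosa between polyps may be truly positive, so take a bright fold for H&E, which will also reveal tiny adenomas or lymphoid aggregates.

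The other candidate is autofluorescence, particularly from chow residue in the far red. A picture before spraying settles that, and better flushing or one to two weeks on alfalfa-free diet reduces it.

If your eventual application has to work without rinsing, try a threefold and a tenfold dilution, and map the rate of increase from the first frame. That discounts the glow from intact probe, provided the liquid stays put, and may separate polyps better than brightness does. With a multispectral imager, also check whether your probe's spectrum shifts on activation. Compare freshly sprayed normal mucosa with a polyp at peak signal, subtracting autofluorescence from both. If the shapes differ by more than replicates do, unmix intact probe as its own component and measure only the activated one.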